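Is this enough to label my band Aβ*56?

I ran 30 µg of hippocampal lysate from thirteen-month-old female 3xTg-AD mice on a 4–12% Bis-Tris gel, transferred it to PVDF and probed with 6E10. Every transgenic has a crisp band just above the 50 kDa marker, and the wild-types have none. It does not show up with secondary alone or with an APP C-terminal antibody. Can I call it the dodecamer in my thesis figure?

Not yet, because you need a tau-only transgenic lane. Your mice also make human P301L tau, and tau transgenic lysate lacking human APP can give a 6E10 band around 55 kDa. If 6E10 were binding tau, all three of your controls would look exactly as they do.

Get age-matched rTg4510 or JNPL3 hippocampus, since both carry P301L, and extract it your usual way. Run it with your samples, an APP-only line, matched wild-type and synthetic Aβ. Repeat the secondary-only blot with the new lysate, and blot for total human tau. An empty tau-only lane means little if it has less tau than yours.

If it gives a 6E10-dependent band that lines up with tau, label yours unidentified and keep it out of Aβ totals. Don't subtract one from the other, as expression varies between lines. Follow up with tau and mock immunodepletions, plus Aβ40 or Aβ42 end-specific antibodies.

The evidence is only an incidental finding in PS19 mice, with tau unconfirmed as the source, so your band could still be Aβ.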